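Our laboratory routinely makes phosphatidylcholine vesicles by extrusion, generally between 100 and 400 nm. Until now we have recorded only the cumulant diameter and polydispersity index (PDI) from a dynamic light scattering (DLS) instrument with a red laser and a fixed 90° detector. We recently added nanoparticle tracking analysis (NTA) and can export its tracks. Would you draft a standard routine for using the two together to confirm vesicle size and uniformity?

The detail that stands out is red light collected at 90° from vesicles in this size range. Under those conditions, the thin-shell scattering weight, d⁴[sin(qd/2)/(qd/2)]² with diameter d and scattering vector q, has a maximum around 225 nm and a zero around 350 nm. Applying it to NTA to imitate DLS is therefore likely to cut away both tails. Expect a converted relative variance about 40% beneath the PDI, with little gain in agreement on size. A value just below 0.1 can belong to a sample whose PDI is nearly 0.2.

Your routine should therefore specify that NTA stays number-weighted.

1. Obtain the distribution through iterative maximum likelihood, using a uniform first guess. End the iterations when chi-squared between the experimental and predicted histograms of mean squared displacement alters by less than 1%. Do not substitute direct track sizes, which generally inflate variance. Allow a lognormal only when its likelihood is comparable, since it commonly lowers relative variance by 20–35%.
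2. Express each bin count as a proportion, pᵢ = Nᵢ/ΣNᵢ.
3. Evaluate m = Σpᵢdᵢ. It will usually equal the cumulant diameter or fall up to 20% short. Near a PDI of 0.3, the shortfall can reach 25–40%, and reweighting will not remove it.
4. Evaluate the relative variance, RV = Σpᵢ(dᵢ − m)²/m². It may be higher or lower than PDI, ordinarily by no more than 0.05 and occasionally by 0.08.
5. Record both pairs of values across replicates, name their weightings, and assess uniformity from RV alongside PDI.
6. For greater disagreement, verify both instruments with monodisperse beads and examine the sample for aggregates.

The supporting evidence is modest, and a match does not establish the true width. If you change angle or particle type, or use moments of inverse diameter, try both weightings against DLS on several preparations before adopting either.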